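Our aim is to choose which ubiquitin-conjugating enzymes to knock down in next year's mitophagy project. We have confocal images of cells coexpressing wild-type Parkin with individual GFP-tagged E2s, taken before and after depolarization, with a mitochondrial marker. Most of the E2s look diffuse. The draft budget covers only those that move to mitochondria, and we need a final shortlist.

No candidate will be excluded for diffuse GFP, because transient partners can remain diffuse. We will instead coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green, retaining its catalytic cysteine. Oligomeric Ash lets inactive Parkin accumulate through phospho-ubiquitin binding without ubiquitination feedback. The mutation blocks ubiquitin transfer, and multivalency traps E2s in foci. For each cell, we will divide mitochondrial green intensity by total green intensity, before and after depolarization, with Azami-Green alone and UBE2L3 F63R as negative controls. Because foci show only binding, shortlisted E2s must also support mitochondrial ubiquitination by active Parkin.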